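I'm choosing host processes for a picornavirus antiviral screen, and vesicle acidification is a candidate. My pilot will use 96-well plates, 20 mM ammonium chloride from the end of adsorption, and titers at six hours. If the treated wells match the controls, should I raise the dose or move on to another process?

Either move would assume that hours of exposure reveal as much as a first encounter, but responses often shrink with experience. People repeating a staged social ordeal still report stress yet largely stop ruminating afterwards, possibly because it is no longer new. Your cells will be similarly experienced when replication takes off, so you could discard a useful target.

Keep the dose and change its timing. A concentration that leaves yield intact when present throughout can sharply reduce it when first added during exponential growth, so your negative wouldn't rule out a need for acidification. Find the rise on a growth curve, start separate wells hourly across it, and harvest together. If a sensitive window appears, check it with bafilomycin and vesicle pH measurements before building the screen.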